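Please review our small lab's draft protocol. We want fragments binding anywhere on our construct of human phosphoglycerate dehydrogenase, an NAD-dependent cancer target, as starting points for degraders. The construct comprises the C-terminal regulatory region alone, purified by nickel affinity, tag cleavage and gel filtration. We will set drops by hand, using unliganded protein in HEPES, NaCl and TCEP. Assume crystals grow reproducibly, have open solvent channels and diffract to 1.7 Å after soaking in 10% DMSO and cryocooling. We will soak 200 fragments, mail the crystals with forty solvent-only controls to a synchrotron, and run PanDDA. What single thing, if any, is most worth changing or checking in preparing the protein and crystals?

A crystallographic fragment screen needs vacant sites, access to them through the lattice, tolerance of solvent, and enough similar datasets to define a ground state.

Vacancy is the obvious concern for a dehydrogenase, since NAD(H) can remain bound throughout purification and block a pocket in nominally unliganded protein. Here, however, the cofactor and substrate sites belong to domains absent from the construct, so a cofactor-stripping step would have nothing to remove. Serine binds the regulatory domain of some bacterial homologues, but the human enzyme lacks their serine feedback inhibition, and a weakly bound amino acid is unlikely to survive nickel chromatography and gel filtration. The tag is cleaved, and any ordered HEPES would be visible in the control maps at 1.7 Å.

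Access and solvent tolerance are covered by the open channels and the diffraction after soaking in 10% DMSO. Crystal contacts will hide some surface, but no particular pocket has to be available when binding anywhere is acceptable.

PanDDA is usually fed by automated pipelines, so hand-set drops might raise concern about uniformity. What the analysis actually requires is sufficiently isomorphous crystals, however they were dispensed. Growth is reproducible, forty solvent controls exceed the thirty or so datasets normally used for a background model, and most of the 200 soaks will be empty and can contribute as well. That leaves room to cluster datasets if the unit cell varies.

Finally, truncation may expose surfaces that are buried in the intact enzyme, so some hits may not transfer. This affects which fragments are later developed and can be judged only once their positions are known. It does not undermine the choice of domain, because a degrader needs a binding site and need not inhibit catalysis.

None of these risks warrants a change or an extra check in preparing the protein and crystals, and the screen should go ahead as drafted.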